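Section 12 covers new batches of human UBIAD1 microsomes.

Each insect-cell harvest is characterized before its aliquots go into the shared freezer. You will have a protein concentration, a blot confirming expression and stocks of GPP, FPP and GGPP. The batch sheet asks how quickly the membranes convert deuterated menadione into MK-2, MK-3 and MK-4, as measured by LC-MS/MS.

1. Leave the customary magnesium out of the master mix, because it lowers MK-4 formation from GGPP while boosting the GPP and FPP reactions up to 30 mM.
2. Test every donor with 0, 0.1, 1, 10 and 30 mM MgCl₂, since no single level suits all three.
3. Keep a supplement only where it helps, and record it beside the rate, because it changes apparent specificity.
4. Repeat the series and check pH, starting around 8.5, for each new preparation, since this pattern does not hold in every laboratory.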